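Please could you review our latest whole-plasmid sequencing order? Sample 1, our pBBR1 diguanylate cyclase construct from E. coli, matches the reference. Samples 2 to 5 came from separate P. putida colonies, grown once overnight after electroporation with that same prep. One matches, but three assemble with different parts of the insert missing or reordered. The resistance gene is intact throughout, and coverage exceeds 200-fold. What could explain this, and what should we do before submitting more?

I'd suspect the electroporation step first and switch to mating. Some pBBR1 cyclase plasmids can rearrange when electroporated into P. putida yet arrive intact by conjugation. That applies to rup4959 constructs and is uncertain for other cyclases, so check whether mating fixes yours.

Selection against the cyclase could also explain it. High c-di-GMP can slow growth and makes cells aggregate, so mutants that lose the insert but keep resistance quickly win. Different rearrangements point to independent events, and your coverage is ample. A lac promoter could explain the host difference, since it runs unrepressed without LacI. Picking large, smooth colonies or sampling the liquid beneath a biofilm ring would also enrich for mutants.

Before ordering more, inspect the raw reads and length histograms. Look for minor deleted species in sample 1, since a consensus can hide them, and reprep from a single colony if you find any. Check that the matching P. putida sample isn't mixed, and confirm that individual reads span the new junctions, which excludes misassembly. Repeats at the junctions suggest recombination and are worth designing out.

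Freeze the matching clone from its earliest material. Then mate your E. coli donor, a pRK600 helper and P. putida overnight at 30°C, and plate on the plasmid's antibiotic plus 100 µg/mL nitrofurantoin to remove E. coli. Run empty vector alongside, where far fewer or smaller colonies with the cyclase would support toxicity. Streak at least 50 exconjugants and score them at 48 hours. Pick wrinkled, Congo red binding colonies, minimize passaging, and screen by restriction digest before sequencing, since PCR can miss rearrangements.

If rearrangements persist after mating, I'd move the gene behind a tightly controlled promoter, such as rhamnose-inducible RhaRS/PrhaB, and induce only during experiments. If you need constitutive expression, use a weaker promoter in single copy through mini-Tn7.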